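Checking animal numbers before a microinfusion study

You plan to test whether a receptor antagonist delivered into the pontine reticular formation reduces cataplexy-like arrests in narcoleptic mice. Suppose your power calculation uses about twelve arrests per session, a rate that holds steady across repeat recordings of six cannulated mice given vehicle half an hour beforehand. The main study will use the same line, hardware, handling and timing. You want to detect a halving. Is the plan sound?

Likely finding: The plan is sound, and the reason lies in where its baseline came from.

Trouble arises when a pontine infusion study is sized from unoperated animals. In narcoleptic mice, the cannula plus a vehicle infusion shortly before recording can nearly abolish arrests, for reasons that are unknown. An antagonist then has almost nothing to reduce. Your figure, however, comes from mice that are already implanted and infused, and their arrests are frequent and stable. Any effect of the procedure is included in it.

What to do:

1. Take twelve arrests per session as the control mean. Do not subtract an allowance for surgery, since that would count the procedure twice and could waste animals.

2. State the effect you want to detect. A halving is a difference of six arrests per session.

3. Estimate the standard deviation of within-mouse differences. The repeat vehicle sessions give a starting value, but allow extra for variation in the drug response.

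4. Run an ordinary paired power calculation. For 80% power at a two-sided 5% level, the number of mice is roughly 8 × (standard deviation ÷ difference)², plus two for a small sample. Add your usual allowance for misplaced or blocked cannulas.

5. Give each mouse antagonist and vehicle in random order, four or five days apart. Keep the recovery period, infusion volume, delay and recording time the same as in the baseline sessions.

6. Score arrests blind to treatment, and log wheel running or other activity so that you can recognize sedation.

7. Compare each animal's drug session with its own vehicle session, using a paired test or a count model that accounts for mouse identity.

There is no call for another pilot or a change of hardware. Proceed with the study from the rate you have.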